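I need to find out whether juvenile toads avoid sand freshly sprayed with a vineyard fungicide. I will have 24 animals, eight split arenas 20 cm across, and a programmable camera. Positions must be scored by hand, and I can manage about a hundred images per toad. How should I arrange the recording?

Wherever you put the last image, you set a deadline, and a response that comes after it will look like no response. In certain mutant mice, a signal for embryo implantation fails on the usual day but works a day later, because the uterus is slow to become ready. Testing only on schedule makes rescue seem impossible.

A toad's preference can also be late to show, since some animals initially sit motionless. Spend your images on the first hour and you may get roughly 50% occupancy for a product clearly avoided over a day.

Such a null would be inconclusive, whatever its confidence interval, so spend them on duration. Take one every 15 minutes for 24 hours, using infrared in darkness. That makes 96, and the wide spacing barely changes mean occupancy. Exclude a 2.5 cm boundary strip, check that occupancy has stopped drifting, and test the animals' percentages against 50%.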